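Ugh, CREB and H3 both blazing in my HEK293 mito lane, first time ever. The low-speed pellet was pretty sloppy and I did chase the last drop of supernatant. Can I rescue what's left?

Probably, if what's left is still intact mitochondria in isolation buffer. You most likely pulled over some of that loose nuclear pellet with the last drop, and CREB and H3 together fit with whole nuclei, which are easy to spin out.

Gently resuspend in about 1 mL of cold isolation buffer and spin at 800 × g for 10 minutes at 4 °C. Move the supernatant to a fresh tube, leaving the bottom 100 µL or so, and repeat. Then collect the mitochondria at 7,000 to 10,000 × g for 10 minutes and wash once. Expect to lose some yield. Save a little starting material and blot it beside the cleaned sample and the new low-speed pellets for H3, CREB and a mitochondrial marker such as TOM20. You want H3 to drop sharply relative to TOM20. Once it's gone, don't keep spinning for a faint CREB band, since some CREB can reside in mitochondria.

If H3 persists or the suspension is stringy, nuclei have probably ruptured and chromatin is stuck to the mitochondria. A Percoll or sucrose gradient can help if you have plenty, but with HEK293 a fresh prep is usually less trouble. A frozen sample is still worth the spins for westerns, though thawed mitochondria leak soluble proteins. If it's already in detergent or sample buffer, you can't separate it. It can still serve for a rough look at established mitochondrial proteins, normalized to a mitochondrial marker, but not as evidence of localization.

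Next time, leave the last 10 to 15% of the supernatant behind and do the low-speed spin twice. If the pellet is sloppy again, use fewer strokes and, if you swell the cells, restore isotonic conditions straight after homogenizing to protect the nuclei.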